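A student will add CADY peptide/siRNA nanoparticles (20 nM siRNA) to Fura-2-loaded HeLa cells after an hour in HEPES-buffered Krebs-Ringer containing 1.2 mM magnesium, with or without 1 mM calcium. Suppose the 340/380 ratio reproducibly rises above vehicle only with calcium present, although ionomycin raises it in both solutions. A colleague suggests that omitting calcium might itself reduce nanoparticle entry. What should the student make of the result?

The ionomycin response without external calcium is the telling detail. It shows that, after an hour in that buffer, the cells still have releasable stores and the dye can report their release. Empty stores therefore do not explain the missing nanoparticle response.

For the colleague's suggestion to explain it, omitting calcium would have to all but stop the particles from acting on the cells, since a modest drop in entry should leave a smaller signal. That is unlikely here. CADY is a cationic, amphipathic peptide that binds and inserts into membranes through electrostatic and hydrophobic interactions, which need no calcium bridge. Both solutions also contain 1.2 mM magnesium, and no chelator is described, so the cell surface remains bathed in divalent cations and attachment should be largely maintained.

The student should read the rise as calcium entering from the medium across the plasma membrane, with no detectable independent release from internal stores. That fits a transient increase in membrane permeability as the particles interact with the cells.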